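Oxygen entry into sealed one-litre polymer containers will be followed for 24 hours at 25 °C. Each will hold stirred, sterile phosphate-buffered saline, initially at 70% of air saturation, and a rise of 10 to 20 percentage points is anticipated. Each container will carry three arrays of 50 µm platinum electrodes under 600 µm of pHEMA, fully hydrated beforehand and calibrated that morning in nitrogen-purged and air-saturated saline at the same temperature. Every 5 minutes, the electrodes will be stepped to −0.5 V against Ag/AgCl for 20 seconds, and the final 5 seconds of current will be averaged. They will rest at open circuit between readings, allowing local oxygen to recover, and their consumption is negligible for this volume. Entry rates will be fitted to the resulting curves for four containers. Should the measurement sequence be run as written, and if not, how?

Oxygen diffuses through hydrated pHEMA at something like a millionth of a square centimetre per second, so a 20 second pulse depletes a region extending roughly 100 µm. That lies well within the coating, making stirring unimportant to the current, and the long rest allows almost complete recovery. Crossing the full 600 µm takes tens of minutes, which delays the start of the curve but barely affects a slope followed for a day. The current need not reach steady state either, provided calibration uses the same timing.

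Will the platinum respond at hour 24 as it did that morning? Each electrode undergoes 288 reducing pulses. Sensors of this construction have been found experimentally to gain signal when pulsed often in protein-free buffer, and allowing oxygen to recover does not ensure stability. Neither the direction nor the size follows from the stated conditions, and the mechanism remains unsettled. A working figure, resting on limited evidence, is a gain of 0.1% for each pulse, which would approach 30% over this run.

A perfectly tight container could then appear to climb from 70% to about 90% of air saturation, matching the largest rise anticipated. All the arrays share the schedule, so replication would not remove the bias.

The sequence should not be run as written. The same 20 second pulse should be applied once an hour, cutting the likely gain to 2 or 3%. Little information is lost, because the coating takes tens of minutes to respond and the rise takes a day. Beforehand, at least three spare arrays should be read hourly for 24 hours in air-saturated saline at 25 °C. Their slope will show how much apparent entry the electrodes still produce, and the interval should be lengthened further if that is too large for the accuracy required.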